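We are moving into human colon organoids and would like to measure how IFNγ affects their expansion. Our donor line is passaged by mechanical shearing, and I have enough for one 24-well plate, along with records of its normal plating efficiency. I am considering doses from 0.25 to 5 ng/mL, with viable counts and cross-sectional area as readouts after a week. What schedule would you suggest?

Most people would mix IFNγ into the plating medium and leave it on all week. That risks confusing the death of wounded fragments with slower expansion, which vehicle controls cannot untangle. In mouse small-intestinal organoids, even 0.25 ng/mL impairs establishment straight after shearing, but not following a 90-minute recovery. That timing comes from one laboratory, so determine it afresh for your human line.

Use this plate as a pilot. Seed from a common pool and count the fragments. Start 0.25 ng/mL IFNγ immediately, after 90 minutes or after 24 hours, keeping waiting wells in cytokine-free medium and pairing each schedule with vehicle. Refresh after two days and remove treatment after four. Five days can deplete mouse stem cells, and four is only a working limit.

On day 6, divide viable organoids by fragments seeded. Loss restricted to early dosing points to injury-dependent toxicity. Choose a delay without that loss for your dose series, and judge growth by area. If loss persists, wait longer or use less. Expect that 5 ng/mL can be toxic even after recovery.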